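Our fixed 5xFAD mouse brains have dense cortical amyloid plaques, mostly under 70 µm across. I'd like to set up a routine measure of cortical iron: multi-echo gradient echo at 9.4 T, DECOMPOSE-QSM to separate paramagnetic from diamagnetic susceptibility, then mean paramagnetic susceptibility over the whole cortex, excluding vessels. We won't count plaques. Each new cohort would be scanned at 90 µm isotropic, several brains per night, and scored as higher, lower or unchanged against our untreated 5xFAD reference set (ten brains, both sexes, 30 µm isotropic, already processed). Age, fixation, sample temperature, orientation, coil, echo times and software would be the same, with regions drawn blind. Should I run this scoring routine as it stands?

The paramagnetic value is a model estimate. DECOMPOSE fits each voxel's signal across echoes as a mixture of paramagnetic, diamagnetic and neutral pools, using an assumed relation between susceptibility and signal decay. Anything that changes that decay or phase evolution can move the score without any change in iron.

Matching age, fixation, temperature, orientation, coil and echo times removes most such influences, and blind drawing protects the regions. Voxel size remains different, with each new voxel holding 27 times the volume of a reference voxel.

At first that seems harmless, since you aren't counting plaques and simple blurring preserves a regional mean. However, that argument requires a linear measurement, and this separation is nonlinear and happens before the averaging. At 30 µm, a 60 µm plaque can dominate several voxels, so its diamagnetic amyloid and associated iron produce partly resolved phase contrast. At 90 µm, it occupies about 15% of one voxel. Opposing contributions then partly cancel in the phase, while field variation that was previously resolved becomes extra decay within the voxel.

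DECOMPOSE is designed to separate mixed sources, so it may recover some of this. But equal answers at both resolutions would require its decay model to describe those plaques accurately, which has not been established here. Because plaques are dense throughout the cortex, any error would recur across the region instead of averaging away. Small vessels that you can exclude at 30 µm may also stay inside the mask at 90 µm.

An unchanged cohort could therefore score as different, or a real change could be cancelled. The size of the offset is unmeasured, and a fixed correction would be unsafe because it may depend on plaque burden, which treatment could alter.

Rescanning the reference brains would match resolution but could add a difference in storage time. Their existing complex data offer a cleaner route.

So I would not score against the reference values as they stand. Keep the 90 µm routine, but rebuild the reference by cropping each echo's k-space to 90 µm and rerunning the whole pipeline, including masking. Downsampling the finished maps would preserve the mismatch. Before routine scoring, scan a few new brains at both resolutions in one session to confirm that cropped and directly acquired 90 µm data, whose noise will differ, agree well within the smallest change you intend to call.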